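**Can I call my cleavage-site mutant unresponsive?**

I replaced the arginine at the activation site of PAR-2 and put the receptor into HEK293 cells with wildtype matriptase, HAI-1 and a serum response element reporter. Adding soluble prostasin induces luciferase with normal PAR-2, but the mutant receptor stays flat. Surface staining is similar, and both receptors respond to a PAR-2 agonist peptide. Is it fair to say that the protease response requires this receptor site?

**Best answer**

Yes, that is a fair reading. The thing to check in this system is which protein carries the mutation. Soluble prostasin can give a false negative when matriptase itself is locked as a zymogen, as in R614Q. That mutant signals roughly like wildtype once active, full-length, membrane-anchored prostasin is coexpressed, possibly because it needs a partner in the same membrane.

Your matriptase is wildtype in every well, so it can undergo activation cleavage and soluble prostasin is a suitable stimulus. You have changed only the receptor, and the peptide response shows that the altered receptor can still signal when proteolysis is bypassed.

Keep your present format. Normalize luciferase to your transfection control, divide each prostasin-treated value by the vehicle value for the same receptor, and compare those fold changes across independent transfections. Show the staining and peptide controls alongside them. You can then report that the response requires an intact PAR-2 activation site under these conditions. Avoid naming the protease that makes the cut, since the reporter cannot distinguish between the two.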